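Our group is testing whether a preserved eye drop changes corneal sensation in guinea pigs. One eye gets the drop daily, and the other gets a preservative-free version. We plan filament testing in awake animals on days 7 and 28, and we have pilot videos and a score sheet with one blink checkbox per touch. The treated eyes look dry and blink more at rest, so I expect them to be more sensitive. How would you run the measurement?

Replace that checkbox with two, one for a blink during pressure and one for a blink just after release. Dry rat eyes can respond less while pressed yet blink frequently on withdrawal, which makes a pooled count suggest hypersensitivity. Support for that pattern is limited, and guinea pigs need their own check, but a single box would hide it completely.

1. Pick a force that makes control eyes blink on roughly half the presses. Apply it to the central cornea ten times per eye with a consistent hold, keeping the tip and lids in view.

2. Fix the timings using masked pilot videos. A one-second hold and a half-second release window are unvalidated first guesses. Shorten the window if resting blinks would often land in it.

3. Identify the actual contact and departure frames for every touch. Holds vary, so a set period after contact can mix the two responses.

4. Tick the pressure box when closure starts between those frames, even if it displaces the filament. Tick the release box when a new closure starts within the release window. A touch can earn either tick, both or neither.

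5. For each eye, calculate sensitivity as 100 × touches with a pressure tick / valid touches. Calculate the release-only score as 100 × touches with only a release tick / valid touches. Their sum is the combined score. Present all three for both days.

6. Compare the responses with blinking in unstimulated windows of matching duration, particularly since your treated eyes already blink more.

That extra resting blinking does not confirm greater mechanical sensitivity, and neither would a stronger capsaicin response. Both can rise while pressure responses fall.

Should sensitivity drop while the combined score climbs, report fewer pressure responses and more release blinks, leaving their cause open. Measure epithelial nerve density if you can. If release blinks are scarce, the two scores will nearly agree.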